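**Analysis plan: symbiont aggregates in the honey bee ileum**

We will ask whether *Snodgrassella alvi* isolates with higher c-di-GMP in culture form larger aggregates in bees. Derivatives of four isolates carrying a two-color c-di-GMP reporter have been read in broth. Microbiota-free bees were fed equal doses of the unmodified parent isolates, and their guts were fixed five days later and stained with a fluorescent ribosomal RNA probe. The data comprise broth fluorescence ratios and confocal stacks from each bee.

We will segment the probe signal and compare aggregate areas and counts directly, treating each bee as a replicate and retaining zeros. Separate reference animals would be necessary if the colonizing bacteria expressed the sensor, which can disrupt aggregation in the strain that induces it most. Our bees received unmodified isolates, and staining followed fixation, so no reporter could have altered their aggregates. No additional groups are required. We will relate each isolate's aggregate size to its background-corrected responsive-to-constitutive ratio, describing that ratio as relative c-di-GMP in culture.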